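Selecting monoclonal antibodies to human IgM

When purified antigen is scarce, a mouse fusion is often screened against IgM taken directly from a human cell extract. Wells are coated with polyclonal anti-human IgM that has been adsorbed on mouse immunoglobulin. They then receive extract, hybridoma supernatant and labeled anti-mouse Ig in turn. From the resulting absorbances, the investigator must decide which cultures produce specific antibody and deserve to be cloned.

High absorbance may indicate nothing more than IgM secretion, because adsorbed capture serum can still bind mouse IgM directly. A second screen should therefore use a detector unreactive with IgM, such as protein G-HRP. This reagent binds intact capture IgG, so its plates must carry F(ab')2 fragments. Extract-dependent signals in both screens identify IgG candidates, while signals confined to the first call for isotyping, since protein G can overlook weak IgG. The artifact is sparsely documented, and each serum lot should be checked with irrelevant mouse IgM in the absence of extract.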